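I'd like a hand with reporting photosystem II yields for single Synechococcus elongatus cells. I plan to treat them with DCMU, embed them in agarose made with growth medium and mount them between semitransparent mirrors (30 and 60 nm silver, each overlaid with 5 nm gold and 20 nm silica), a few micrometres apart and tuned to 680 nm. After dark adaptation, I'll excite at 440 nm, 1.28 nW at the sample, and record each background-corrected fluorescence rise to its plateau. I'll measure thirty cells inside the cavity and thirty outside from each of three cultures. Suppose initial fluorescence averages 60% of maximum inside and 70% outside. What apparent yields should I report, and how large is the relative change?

I calculate apparent yield as one minus the ratio of initial to maximum fluorescence, so my question is what the mirrors could do to that ratio. A uniform change in collection efficiency cancels. Silver toxicity seems unlikely to matter, since the metal is capped and poisoning would tend to lower the yield inside.

Spectral selection deserves more thought. A cavity tuned to 680 nm can favour photosystem II emission over the constant fluorescence of phycobilisomes and photosystem I. Removing a constant component worth a quarter of the outside maximum would turn 0.30 into 0.40. That is conceivable with broad detection, though less likely through a narrow filter. It limits what I can say about the cause, but the apparent yields remain what was measured.

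I'd report apparent yields of 0.40 inside and 0.30 outside, an absolute increase of 0.10 and a relative increase of about 33%. Such values are reasonable for dark-adapted cyanobacteria. I'd state the detection band and describe this as a change in apparent yield, since claiming improved photochemistry would require separating out the cavity's optical filtering.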